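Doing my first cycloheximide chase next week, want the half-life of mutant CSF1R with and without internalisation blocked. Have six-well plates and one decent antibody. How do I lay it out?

Use one plate per condition, vehicle and blocked, with six time points each: 0, 0.5, 1, 2, 4 and 6 hours. Add a third plate for controls, and treat the first run as a pilot.

1. Seed equally to reach 70 to 80% confluence. On the control plate, include vehicle and blocker wells without cycloheximide, harvested at six hours. With a ladder, that fills a 15-well gel.
2. Pretreat for 30 minutes with 80 µM dynasore or matched DMSO. Use serum-free medium in both arms, because serum binds dynasore. Dyngo-4a at 30 µM is a more potent alternative.
3. Add cycloheximide to 50 µg/mL, keeping the blocker present, and harvest each arm's zero immediately. If your mutant needs ligand, add 50 to 100 ng/mL CSF-1 now.
4. At each time, rinse with cold PBS and scrape into 150 µL RIPA with protease inhibitors. Work quickly and chill the tube rather than the plate, since cooling stalls trafficking in the remaining wells.
5. Load equal volumes on a 7.5% gel, normalise to a total protein stain, and avoid saturated exposures.
6. Quantify the mature band (about 150 to 165 kDa) separately from the precursor (about 130 kDa), which also disappears by maturing. Set each arm's zero to 100% and fit an exponential decay. The half-life is 0.693 divided by the rate constant. Aim for three independent runs.

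This week, test your antibody on a lysate dilution series and receptor-negative cells, and look up its epitope. CSF1R is shed from the surface, so an ectodomain antibody cannot distinguish cleavage from degradation in lysates. Save the media, and if loss persists or accelerates under the block, try 10 to 20 µM TAPI-1. If that fails, consider diversion into raft uptake, which can speed degradation of the related mutant Kit when clathrin is blocked. That varies between systems and may not apply to CSF1R, so test 1 µg/mL filipin with and without the blocker, checking surface staining and the mature band.

Also check in spare wells that transferrin uptake stays blocked and cells tolerate cycloheximide plus blocker for six hours. If they don't, shorten the chase or use dynamin K44A, which is also a good check on dynasore's off-target effects.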